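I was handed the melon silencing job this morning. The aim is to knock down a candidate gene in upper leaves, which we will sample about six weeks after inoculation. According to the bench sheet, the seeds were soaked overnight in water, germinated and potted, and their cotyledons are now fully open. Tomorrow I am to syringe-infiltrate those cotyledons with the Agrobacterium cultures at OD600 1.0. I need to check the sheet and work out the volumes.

Seeing an overnight soak and OD600 1.0 on one page makes me check what the seeds were soaking in. When germinated seeds spend hours in Agrobacterium, that density can sharply reduce the share of silenced plants, and I would start around 0.4. These seeds were in water. Their first contact with the inoculum will be tomorrow's quick infiltration of expanded tissue, so the problem of a prolonged bacterial bath does not arise. I will keep 1.0.

I need 15 mL per construct. If a resuspended stock reads 2.5, I will take 15 × 1.0 ÷ 2.5 = 6 mL and add 9 mL of infiltration buffer. The candidate, phytoene desaturase and empty-vector cultures will all go in at the same density so that the plants are comparable.

Bleaching can be slow after cotyledon inoculation in melon, and not every plant responds, but our schedule leaves time and I can inoculate spares. At sampling I will check the target transcript in the upper leaves by RT-qPCR. The sheet can stand as written.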